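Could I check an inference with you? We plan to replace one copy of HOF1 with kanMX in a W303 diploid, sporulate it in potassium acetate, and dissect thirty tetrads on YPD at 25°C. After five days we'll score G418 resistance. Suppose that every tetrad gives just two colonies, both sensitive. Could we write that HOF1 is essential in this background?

You would be making a claim about all growth conditions from a single one. Cooling a fragile mutant feels like giving it every chance, but a temperature that it tolerates on one medium can be lethal on another. A spore that fails to grow tells you only about the combination that it was offered.

Your combination is rich medium at 25°C, and W303 hof1Δ spores are reported to die on exactly that. The pattern that you describe is therefore the one to expect, and it would lead you to call the gene essential when cells can live without it.

At the same temperature, most of these spores grow on synthetic glucose medium. Nobody knows why the richer plate is the harsher one. Dissect directly onto synthetic complete agar, nonselective and including adenine, tryptophan, leucine, histidine and uracil, and allow four to seven days at 25°C. Look for small deletion colonies, in numbers approaching those of their larger wild-type sisters. Then do your patching and marker scoring on synthetic medium too, so that the survivors never go back onto YPD.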